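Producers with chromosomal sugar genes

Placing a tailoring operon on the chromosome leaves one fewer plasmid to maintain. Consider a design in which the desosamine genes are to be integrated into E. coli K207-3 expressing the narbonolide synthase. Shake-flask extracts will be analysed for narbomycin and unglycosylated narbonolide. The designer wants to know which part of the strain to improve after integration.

The proper reference is the same synthase strain without the integrated operon. Culture the pair under matching conditions and selection, and express narbomycin plus narbonolide as moles per litre. Each compound needs its own calibration, and both extraction efficiency and cell density should be checked.

It is tempting to inspect the integrant alone and, on finding no narbonolide, conclude that only the synthase needs attention. Yet the desosamine pathway can depress polyketide output some thirtyfold while every detectable molecule carries its sugar. Moving to a single copy is no cure, since lowering operon copy number reduces titre.

The effective change is to inactivate rmlC, wecD, wecE, vioA and vioB, which belong to host pathways using the same TDP-sugar precursor. These deletions work with chromosomal as well as plasmid-borne operons. They can increase titre more than tenfold, although the mechanism remains unsettled.

An integrant that matches a productive reference needs synthase work if conversion is complete, and better sugar supply or transfer if aglycone remains. For an integrant far below the reference, make the deletions first and retain them if narbomycin titre rises.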